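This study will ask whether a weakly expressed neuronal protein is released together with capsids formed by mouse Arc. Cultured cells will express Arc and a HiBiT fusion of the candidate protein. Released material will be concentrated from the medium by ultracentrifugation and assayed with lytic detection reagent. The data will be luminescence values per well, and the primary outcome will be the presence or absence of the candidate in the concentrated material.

**Comparator.** The reference will be material from cells expressing Arc and the untagged candidate, produced in parallel and concentrated identically. Concentrated MMLV/VSV-G particles give lytic signal without a tag, which buffer and unconcentrated medium from untransfected cells fail to reveal. Whether Arc preparations do likewise is unknown. Because such background could dominate a scarce protein's reading, we will measure it here.

**Measurement.** Three independent preparations per condition will be read at equal volumes beside buffer, undiluted and diluted 10-fold and 100-fold, including the dilution used for the primary outcome. Suspected yield differences will be checked with a tag-independent measure of Arc. Luminescence will be compared directly, without assuming that background is proportional to capsid content.

**Decision.** If untagged readings are near buffer or a negligible share of the tagged signal, analysis will proceed as usual. If they are substantial, they will define the baseline. Detection will then require tagged readings clearly exceeding the spread of untagged preparations, together with immunoblot confirmation. Any other outcome will be reported as not detected above the untagged background.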